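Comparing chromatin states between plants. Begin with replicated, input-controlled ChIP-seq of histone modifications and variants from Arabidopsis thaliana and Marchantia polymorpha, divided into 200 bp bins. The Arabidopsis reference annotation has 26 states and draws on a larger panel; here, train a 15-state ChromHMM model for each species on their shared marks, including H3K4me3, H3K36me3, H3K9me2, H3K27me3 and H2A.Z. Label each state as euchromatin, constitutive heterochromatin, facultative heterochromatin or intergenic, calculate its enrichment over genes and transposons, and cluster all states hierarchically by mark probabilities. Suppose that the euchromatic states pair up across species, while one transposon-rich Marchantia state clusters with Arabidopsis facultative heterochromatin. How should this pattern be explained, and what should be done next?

ChromHMM was developed on human data, but it assumes little beyond marks occurring in recurring combinations along chromosomes, at a scale that nucleosome-sized bins can capture. Both plants meet those conditions. The class labels are less portable, because they draw on the flowering-plant division of labour in which H3K9me2 silences transposons and H3K27me3 represses genes. Clustering by mark probabilities does not require that division, so it can reveal a departure from it.

One concern is that fewer marks and 15 states could distort the Arabidopsis classes. This will merge some of the 26 reference states, but the marks defining the major classes are retained. To create the result, the reduction would have to confuse H3K27me3 domains with H3K9me2 domains, which is unlikely when both are measured directly. Transposon enrichment is also calculated after training, so it cannot have driven the clustering.

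Another concern is that antibody performance or thresholds differ between species, with weak H3K9me2 detection making a Marchantia state look facultative. That would not itself supply a positive H3K27me3 signal, and it should affect the other transposon states too. Replication, input controls and the pairing of euchromatic states further argue against a general technical mismatch.

The likeliest explanation is biological: euchromatic organisation is broadly conserved, while a subset of Marchantia transposons carries H3K27me3, the Polycomb mark found mainly over repressed genes in Arabidopsis. This fits an ancestral role for Polycomb in transposon silencing, although two species alone cannot establish the direction of change. The next step is to confirm that H3K27me3 lies on the transposons themselves, using uniquely mapped reads and elements distant from marked genes, and to compare their families, DNA methylation and expression with those of H3K9me2-marked elements. Cross-tabulating the Arabidopsis states against the reference is a quick check on the model. Transposon derepression when PRC2 activity is reduced would test function, and a hornwort or algal comparison would test ancestry.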